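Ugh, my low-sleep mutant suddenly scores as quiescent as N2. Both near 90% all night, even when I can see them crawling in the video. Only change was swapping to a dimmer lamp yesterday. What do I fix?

Fix the lighting first, then recheck your movement threshold. Assuming you score by frame subtraction, a dimmer image makes a moving worm produce smaller pixel changes, which now fall below the cutoff and count as quiescence in both strains.

The quickest test is to put the old lamp back and record awake worms for ten minutes. If they score as active, you're done. If that lamp is gone, open the diaphragm or lengthen the exposure until the background brightness matches an old movie, without saturation or blur. Raise gain last, since it also amplifies noise.

If scores are still wrong, compare difference images of a crawling worm from old and new movies, and check these in order:

- A faint outline that vanishes after thresholding means the cutoff is still too high. Scale it to the contrast, so if the difference between worm and background has halved, start at half the old value.
- A clear outline with an empty or misplaced worm mask means detection is failing. Retake the background image, reset the detection threshold, and make sure lost worms count as missing rather than still.
- Movement detected in only part of the field means the illumination is uneven. Centre the lamp and add a diffuser or flat-field correction.

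To recalibrate properly, film a dead worm and some crawling ones for a few minutes. Set the cutoff just above the noise from the dead one, check it against a few clips scored by eye, and use it for both genotypes. N2 should then show little quiescence outside lethargus, and your mutant should separate again.

Last night's data may be recoverable if you saved the raw frames, since you can see the crawling. Rerun them with a cutoff based on an empty patch of that movie. If small head movements are buried in noise, repeat the night rather than pooling it with earlier runs.

Once it works, lock exposure and gain, and check the background grey level before each recording.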